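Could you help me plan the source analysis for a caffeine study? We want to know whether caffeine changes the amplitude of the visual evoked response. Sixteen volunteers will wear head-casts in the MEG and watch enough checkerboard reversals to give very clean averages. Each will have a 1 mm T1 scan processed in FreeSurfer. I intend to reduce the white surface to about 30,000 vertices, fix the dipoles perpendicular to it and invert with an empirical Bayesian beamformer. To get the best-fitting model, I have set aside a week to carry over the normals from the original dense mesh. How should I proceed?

A quick analysis along those lines would present the dense-mesh normals as an upgrade, although the model would fit about as well as before. On the white surface, neither full-resolution normals nor patch averages meaningfully improve fit. For recordings like yours, what improves it in nearly everyone is pointing each dipole from its white vertex to the matching pial vertex. These directions are called link vectors, and I would build them as follows.

1. Take each volunteer's white and pial surfaces from FreeSurfer, and confirm that their vertices correspond one to one. Your 1 mm scans are sufficient.

2. Reduce the pial mesh about tenfold, to roughly 30,000 vertices. Use a routine that removes vertices, and save the original indices of those that remain.

3. Select those same indices from the white surface, and give it the reduced pial mesh's triangles. Take most care here. If you decimate the surfaces separately, the pairing is lost and you will be joining points that do not belong together.

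4. Put the sources at the retained white vertices, which give the best overall fit for evoked responses.

5. For each white position w and its pial partner p, set the dipole orientation to (p − w)/‖p − w‖. Do not substitute a variational vector field. It also uses both surfaces, but its benefit on the white surface is unreliable.

6. Recompute the lead fields, since any stored ones still describe the old orientations.

7. Run the empirical Bayesian beamformer, using the same source positions and orientations for a volunteer's caffeine and control sessions, and extract the amplitudes.

In the paper, justify the choice by model fit, as more accurate localization would be a separate claim needing its own evidence. Drop the work on dense-mesh normals and spend that week building the paired meshes and their link vectors.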